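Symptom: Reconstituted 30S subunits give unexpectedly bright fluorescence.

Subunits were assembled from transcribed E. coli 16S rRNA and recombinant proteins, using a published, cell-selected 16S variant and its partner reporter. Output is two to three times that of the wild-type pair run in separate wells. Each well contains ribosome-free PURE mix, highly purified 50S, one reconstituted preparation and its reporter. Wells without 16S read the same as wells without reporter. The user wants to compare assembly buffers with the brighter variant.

The usual approach is to take the bright pair and read its fluorescence as the activity of assembled subunits. That can fail when native 30S subunits share the reaction, because they may translate the reporter despite its orthogonal Shine–Dalgarno (SD) sequence. Such leak varies between labs, from undetectable to roughly a tenth of normal expression. In mixed reactions, you would test the reporter on native ribosomes first and, if it leaked, consider complementing both the standard strong SD and the anti-SD.

These wells, however, contain no native 30S. The mix is ribosome-free, and the blank without 16S shows that the 50S stock contributes no detectable translation. The signal belongs to the reconstituted subunits, and this much extra brightness is plausible for a cell-selected pair.

Action: Keep the bright pair. Assemble equal amounts of rRNA in each buffer, assay under the same final conditions for four hours at 37 °C, subtract the blank and compare replicates. Pair performance is not consistent across labs, so check it by keeping the wild-type reference and blank on each plate.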